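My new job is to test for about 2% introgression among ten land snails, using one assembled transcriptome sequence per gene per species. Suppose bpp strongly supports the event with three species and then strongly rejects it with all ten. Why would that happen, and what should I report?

Such reversals occur in single-sequence Drosophila coding data, and their cause is unknown. Single sequences might constrain population sizes poorly or mix haplotypes. Alternatively, gene flow into an ancestor might be credited to the recipient when its relatives are missing. Neither idea has been tested.

For my snails, I will fit three, about five and all ten species, the larger sets with and without other major events. That check is unbenchmarked, and reveals conflict without explaining it or choosing a winner. If the verdicts split, I will report the event as unresolved.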